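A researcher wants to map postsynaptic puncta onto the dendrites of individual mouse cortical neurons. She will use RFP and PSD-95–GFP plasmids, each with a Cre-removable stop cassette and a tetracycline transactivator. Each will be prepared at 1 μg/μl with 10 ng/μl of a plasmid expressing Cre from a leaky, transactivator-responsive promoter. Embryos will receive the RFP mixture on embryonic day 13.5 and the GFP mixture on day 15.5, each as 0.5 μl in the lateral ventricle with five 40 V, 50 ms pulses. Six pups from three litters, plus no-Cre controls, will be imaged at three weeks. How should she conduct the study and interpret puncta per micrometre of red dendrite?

I need each green punctum to belong to the red dendrite whose length I divide by, so I will follow the plasmids. On day 13.5, the RFP mixture enters progenitors lining the ventricle. Much of it leaves with daughters born soon afterwards, destined mainly for layers 5 and 4, while the remainder is diluted by division. By day 15.5, those neurons have left the ventricular surface, and the GFP mixture enters progenitors now making mainly layer 2/3 neurons.

Could enough cells receive both? Some progenitors will retain RFP plasmid, but it must survive several divisions and end up in a cell that is electroporated again and activates the deliberately rare Cre feedback loop. The measurement needs most red cells to express both constructs, and I expect only a small minority to do so. Plasmids mixed in one injection usually enter together and share a cell's Cre, but the two-day gap removes that linkage.

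Next, PSD-95–GFP travels to the synapses of whichever neuron made it. Red apical dendrites ascend through the territory of the green neurons, so puncta within the optical blur can be assigned to them by chance, while their own synapses remain unlabelled. No-Cre controls test stop-cassette leakage and cannot reveal this.

Even in a double-labelled cell, excess PSD-95 can enlarge and stabilise synapses or spill into the shaft. That is a smaller, manageable bias, which I would check against spine density in RFP-only neurons.

As planned, I expect largely separate red and green populations, so puncta per micrometre would be low and mostly reflect accidental overlap, with no valid interpretation as synapse density. She should mix both reporters with the dilute Cre plasmid and electroporate once, on day 15.5 for layer 2/3 or day 13.5 for deeper neurons. After confirming coexpression in each cell, she can count puncta within its spines and shaft in three dimensions, as an estimate of excitatory synapse density.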